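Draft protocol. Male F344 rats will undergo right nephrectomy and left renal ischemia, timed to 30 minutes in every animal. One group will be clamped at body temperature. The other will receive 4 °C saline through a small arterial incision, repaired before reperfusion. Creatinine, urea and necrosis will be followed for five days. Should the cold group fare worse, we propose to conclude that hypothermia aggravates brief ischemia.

Comments. The obvious objection, that the extra surgery lengthens ischemia, is answered by your fixed timing.

My concern is that the treatment is named for its temperature but delivered by a liquid that displaces the tissue's own. Whenever a carrier does that, its effects get credited to whatever it carries, and they may be large in cells too short of energy to regulate their contents.

Your cold kidneys lose buffered blood and gain plain sodium chloride, which probably favours swelling. They also undergo vessel repair. A worse outcome would show that the whole procedure harms, and blaming hypothermia could wrongly discredit cooling.

A cold saline flush can indeed produce deeper and longer injury than 30 minutes of warm clamping. Yet saline is similarly harmful at 4 and 15 °C, while preservation solution injures less, especially at 4 °C. Other laboratories' results are mixed, so test this directly:

1. Cross saline and histidine-tryptophan-ketoglutarate solution with 4 and 15 °C.
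2. Keep the clamp-only group, and add shams and an ischemic group with incision and repair but no flush.
3. Sample blood at baseline and on days 1, 3 and 5, and compare necrosis especially on days 3 and 5.
4. Attribute an effect to temperature only from comparisons within one fluid.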